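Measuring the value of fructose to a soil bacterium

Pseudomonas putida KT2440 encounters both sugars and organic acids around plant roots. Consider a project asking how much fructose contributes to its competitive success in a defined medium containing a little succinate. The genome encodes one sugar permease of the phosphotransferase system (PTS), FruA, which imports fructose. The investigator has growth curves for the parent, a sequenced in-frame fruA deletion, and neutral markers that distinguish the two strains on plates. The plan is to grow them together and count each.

Begin by asking whether anything else in the genome could do the deleted gene's job. In bacteria with many PTS permeases, overlapping specificities can let a sugar reach its enzymes after its dedicated transporter is gone. The mutant keeps feeding, and a competition understates the pathway's value. In such organisms, the safer target is the first pathway-specific enzyme with no likely substitute. Here FruA is the only PTS sugar permease, so there is no second one to take over. The fruA deletion is a sound choice, and the work proceeds with the ordinary controls.

1. Wash both strains and inoculate medium containing fructose as the sole carbon source, alongside no-carbon controls. Follow growth for about 72 hours to document the phenotype under your conditions.

2. Grow each strain in the succinate medium with and without fructose. Divide the area under the growth curve with fructose by the area without it. The parent should give a ratio above one and the mutant a ratio near one, judged against variation among replicates.

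3. If the mutant's ratio is clearly below one, try lower fructose concentrations, seeking one that helps the parent and leaves the mutant unharmed.

4. Confirm that the mutant grows normally on glucose and on succinate, and that supplying fruA restores growth on fructose. These controls tie the defect to the intended gene.

5. Mix the strains in the succinate medium with and without fructose, and count each at the start and the end. The competitive index is the final mutant-to-parent ratio divided by the starting ratio.

An index near one without fructose shows that the deletion and markers carry little general cost. Provided fructose does not inhibit the mutant, a lower index with fructose can be read in the usual way, as the advantage of being able to use that sugar.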